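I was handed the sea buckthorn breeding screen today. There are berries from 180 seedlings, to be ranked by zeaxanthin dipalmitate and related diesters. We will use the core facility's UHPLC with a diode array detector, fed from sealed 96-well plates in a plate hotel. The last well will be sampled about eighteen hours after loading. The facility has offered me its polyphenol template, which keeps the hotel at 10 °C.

What worries me most is the wait. A plate hotel cools an extract just as a vial tray does. That suits phenolics in aqueous methanol, but I could lose about half my dipalmitate signal in six hours and end up ranking seedlings by well position. I will have the hotel set to 20 °C. The likely trouble is crystallization, so darkness would not help, and a clear solution at loading guarantees nothing.

Oxidation needs its own remedy, so I will include 0.1–0.2% butylated hydroxytoluene when extracting in 2:1 ethanol:hexane. About 80 mg of fresh berry per mL should avoid saturation. I will partition with water and hexane, re-extract with hexane, dry under nitrogen, and keep the residues dry at −20 °C.

Just before loading, each 50 mg of tissue gets 0.3 mL of methyl tert-butyl ether (MTBE), then 0.6 mL of ethanol, then filtration. Skimping on MTBE costs diester signal, but even this amount does not make cooling safe. The plates and seals must tolerate it.

I cannot assume that every ester behaves alike, so I need a rehearsal. I will sample my richest extract hourly from loading through hour eighteen, fit area against time for each compound, and take 100 × slope / intercept as percent drift per hour. If one ester dominates, I will also run a tenfold dilution to keep the detector in range.

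Falling diesters beside steady free xanthophylls would suggest precipitation. Since that explanation is unproven, I would mix the extract at room temperature and reinject it. Recovery would tell me to warm the hotel, dilute, or raise the MTBE as far as peak shape permits.

Only then will I measure repeatability and set separate trend and scatter limits from my results. Any run stretching beyond about a day will need a longer rehearsal.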